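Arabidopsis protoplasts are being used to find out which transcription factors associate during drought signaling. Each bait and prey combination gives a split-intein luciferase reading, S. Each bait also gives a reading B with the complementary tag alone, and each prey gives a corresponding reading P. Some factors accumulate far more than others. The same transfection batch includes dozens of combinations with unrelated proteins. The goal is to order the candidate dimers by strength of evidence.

Write x = log₁₀(B × P) and y = log₁₀ S. Even unbound proteins collide and splice, so y increases with x. Suppose that each tenfold increase in the product multiplies this background by a constant factor. Background then follows a straight line, α + βx. Association adds a further amount d, giving

y = α + βx + d + noise.

Dividing S by B × P amounts to subtracting x, which leaves

y − x = α + (β − 1)x + d + noise.

Expression cancels only if β equals one, yet tag-only readings are indirect measures and β can be considerably smaller. If it were 0.7, a thousandfold higher product would impose a roughly eightfold penalty unrelated to binding.

Unrelated combinations should have d = 0, so regressing their y on x supplies α and β. They must cover the candidates' range of x. Rank candidates by d = y − α − βx, using the unrelated pairs' 95th percentile as a threshold.

Linearity is an assumption in protoplasts. Verify that negatives omitted from the regression show neither tilt nor curvature in d.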